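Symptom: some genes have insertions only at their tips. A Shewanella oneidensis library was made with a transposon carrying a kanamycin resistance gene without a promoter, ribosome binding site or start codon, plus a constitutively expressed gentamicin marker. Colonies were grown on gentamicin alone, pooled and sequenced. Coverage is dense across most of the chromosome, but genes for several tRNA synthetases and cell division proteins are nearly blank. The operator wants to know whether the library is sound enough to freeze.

The plates contained only gentamicin, so these cells have never needed the kanamycin reporter to work. Their resistance came from an independently expressed marker.

Hits confined to gene ends can mislead after selection for a resistance fusion. At that stage, in-frame insertions can be lost from the interiors of translated, non-essential genes. No such selection has acted on this pool. Read it as an ordinary insertion library, in which blank interiors suggest genes needed for growth. Synthetases and division proteins fit that reading well.

Complete the routine quality checks.

1. Collapse the mapped reads into unique sites, retaining every frame and both strands. All of them can provide gentamicin resistance.
2. Plot site density around the chromosome. A gentle rise towards the replication origin is common, whereas a long blank stretch calls for a check of the reference and strain.
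3. Confirm that the blank genes are uniquely mappable, so that discarded reads do not explain the gaps.
4. Estimate the expected sites in each interior by multiplying its length by the neighbouring site density. A gap is informative only if many sites were expected.
5. Compare depleted genes with known essential functions, and confirm that familiar dispensable genes are hit throughout. A few terminal hits in essential genes are normal, because these can spare the product.
6. Subsample the reads to see whether the number of sites is levelling off, and check that a few clones do not dominate.

If these checks pass, freeze the library in aliquots. There is no reason to rebuild it.

Keep the site table in case the pool is later selected on kanamycin. Positional loss under fusion selection varies between labs, and you would check for it by dividing surviving in-frame sites by these input in-frame sites at each position along genes.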